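Every rule of thumb has a home, and away from home it goes on describing the place it left.

Ecologists moisten artificial soil to about half its water capacity, and earthworms thrive. Give a natural soil that same percentage and it can be far too dry for them, because small pores hold the water out of their reach.

Image analysts train software on vessels in eyes and chick membranes. Shown fluorescent skin, it can trace a single broad vessel as many little ones and inflate the branch count, possibly because it hasn't met that width and texture.

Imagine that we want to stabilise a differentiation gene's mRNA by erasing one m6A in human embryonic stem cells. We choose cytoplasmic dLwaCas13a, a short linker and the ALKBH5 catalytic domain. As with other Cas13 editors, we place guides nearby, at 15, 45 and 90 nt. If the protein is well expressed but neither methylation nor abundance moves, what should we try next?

Ask where our idea of "nearby" came from. It came from other fusions, and so builds in their reach, just as the watering rule builds in pore size and the software its training pictures. Ours reaches less far, perhaps because the domain alone has a weak hold on RNA. Three failures might suggest a resistant site, when they are really one assumption tried three times.

The soils and vessels can't tell us where to go instead. That has to be known for this editor, and the answer is to cover the methylated adenosine with the spacer, although ALKBH5 prefers unpaired RNA. A guide only 3 nt off can do nothing, though few placements have been examined. Design two or three unique 28-nt windows containing the base, beginning with −14 to +13, and use their reverse complements. Induce for 24 hours, and keep whichever raises the SELECT product most, since that signals lost methylation.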